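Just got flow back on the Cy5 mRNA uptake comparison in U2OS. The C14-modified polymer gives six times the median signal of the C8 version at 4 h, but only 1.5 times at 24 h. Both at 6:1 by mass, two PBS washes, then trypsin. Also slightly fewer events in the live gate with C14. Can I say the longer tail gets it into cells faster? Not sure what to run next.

Not yet. You can say that C14 gives more cell-associated Cy5 at 4 h. Faster entry is plausible, but my first suspicion is that some of that signal is on the outside, since hydrophobic polyplexes can stay stuck through PBS and trypsin. C14 may also aggregate at 6:1 and settle sooner, which could explain both the early signal and the smaller live gate. The gap could narrow by 24 h simply because C8 catches up while C14 plateaus or its brightest cells die.

I'd run both polymers at 0.5, 1, 2 and 4 h, with a parallel 1 h set at 4 °C to estimate surface binding. Compare your usual wash with three 5 minute washes in cold heparin, around 100 µg/mL in PBS, before trypsin. If the C14 advantage disappears with heparin or the cold signal approaches the warm one, it is largely binding. Heparin can miss hydrophobically bound material, so also take live confocal stacks with a membrane stain at 4 h. If the extra signal is inside and rises more steeply early on, you can claim faster uptake.

Before that, check both formulations by DLS after 30 minutes in your transfection medium, since even fully bound, strongly positive complexes can clump. If C14 is much larger, try mixing in low-salt buffer, mixing at about pH 5.4, or raising both polymers to 12:1. Compare uptake at similar sizes before crediting the tail with a direct effect. Read their Cy5 fluorescence at equal RNA too, because packing can quench the dye differently. Equal mass also means a lower N/P for C14 if the degree of substitution is the same, so include a matched N/P condition.

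The smaller live gate could be mild toxicity or just acquisition variation. Collect the floaters, add DAPI and counting beads, and if the loss is real, fix any aggregation first, then halve the dose if needed.

If useful delivery is the goal, add wells with GFP mRNA, wash at 4 h and read at 24 h. Cy5 also reports trapped and degraded RNA, so the brighter polymer may not give more protein.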